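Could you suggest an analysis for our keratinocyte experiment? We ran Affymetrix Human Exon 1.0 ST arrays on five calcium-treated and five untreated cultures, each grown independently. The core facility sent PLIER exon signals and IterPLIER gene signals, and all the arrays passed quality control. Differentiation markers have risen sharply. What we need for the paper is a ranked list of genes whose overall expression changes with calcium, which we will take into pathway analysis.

Test the IterPLIER gene signals you already have, on the log2 scale, between treated and untreated cultures. A moderated t-test with false discovery rate control will give you the ranking.

IterPLIER causes trouble when its gene changes are subtracted from the smaller PLIER exon changes to measure splicing, because expression then shows up as false skipping or inclusion. Your question concerns overall expression, so that subtraction never happens. IterPLIER and RMA perform similarly for this purpose. Leave the exon table aside, skip any reprocessing, and proceed to pathway analysis.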